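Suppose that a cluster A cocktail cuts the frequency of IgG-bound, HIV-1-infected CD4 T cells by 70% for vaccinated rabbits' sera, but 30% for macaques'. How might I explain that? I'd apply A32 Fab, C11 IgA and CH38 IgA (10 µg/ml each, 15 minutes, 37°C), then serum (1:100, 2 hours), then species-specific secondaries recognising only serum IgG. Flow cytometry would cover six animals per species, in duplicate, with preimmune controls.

I am following serum IgG onto Env and then into a positive gate. The secondaries cannot see the blockers, so lost signal should mean that serum IgG was excluded from cluster A or nearby sites.

Could macaque IgG simply displace the blockers over two hours? The monovalent Fab is the most vulnerable, but these are high-affinity reagents given a head start. If they stay in the incubation, they should at least rival any one specificity in serum diluted 1:100. I doubt that displacement accounts for a 40-point gap.

The gate matters more, because a cell can lose much of its IgG and remain positive. If macaque sera stain far more brightly, equal fractional blocking would remove fewer cells. That requires substantially different starting intensities, which I can check in the same files by comparing preimmune-subtracted median fluorescence.

My likeliest explanation is that the rabbits' cell-binding response is more focused on the CD4-induced cluster A region of the gp120 inner domain, while the macaques have more antibodies to other exposed sites, perhaps V2 or V3, which keep cells positive. I would report greater dependence on cluster A in rabbits, without treating 70% and 30% as shares of total antibody.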